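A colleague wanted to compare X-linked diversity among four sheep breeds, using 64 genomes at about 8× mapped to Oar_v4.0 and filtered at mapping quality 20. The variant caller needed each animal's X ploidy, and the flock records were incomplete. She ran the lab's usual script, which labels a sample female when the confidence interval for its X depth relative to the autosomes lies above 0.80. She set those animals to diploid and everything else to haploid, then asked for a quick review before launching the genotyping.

Rebuild the ploidy file with cutoffs taken from these sheep. On Oar_v4.0, expect relative X coverage (Rx) near 0.74 in ewes and 0.42 in rams, even at good depth, possibly because the assembly is incomplete. The script's 0.80 is a human threshold that a typical ewe misses. She would be genotyped as haploid, erasing her heterozygous X sites and distorting the breed comparison.

For each animal, divide X reads per base by reads per base on each of the 26 autosomes. The mean is Rx, and the standard deviation divided by √26 is its SE. Plot all animals, confirm two modes, and locate them by k-means with k = 2. Put two cutoffs in the gap, starting with XX when Rx − 1.96 × SE > 0.65 and XY when Rx + 1.96 × SE < 0.50.

Hold undetermined animals out of the X analysis instead of defaulting them to haploid. These starting values lack independent validation, so compare the calls with the surviving flock records before genotyping.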